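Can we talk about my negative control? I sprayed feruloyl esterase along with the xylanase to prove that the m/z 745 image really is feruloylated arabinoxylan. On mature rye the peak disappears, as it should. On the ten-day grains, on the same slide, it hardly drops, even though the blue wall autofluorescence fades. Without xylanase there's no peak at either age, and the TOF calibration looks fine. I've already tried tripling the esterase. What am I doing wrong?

Probably nothing. The mature rye and the fading fluorescence both suggest that your esterase works, so most of the ten-day 745 signal is probably not feruloylated. My bet is the M+2 isotope peak of a sodiated, monoacetylated five-pentose fragment at 743.22. It lands at 745.23, which your TOF can't separate from the feruloylated four-pentose fragment at 745.22. Arabinoxylan is heavily acetylated in young wheat and may be in rye too, and this fragment would need xylanase for release yet survive your esterase.

Look at 743 in your existing ten-day spectra. Its isotope contribution at 745 should be about 9% of its area. If the esterase-resistant signal is near that and the two images match, you have your explanation. Subtract that contribution pixel by pixel in both treated and untreated sections, provided 743 isn't saturated. The corrected signal that disappears with esterase is a provisional feruloylated map, as small remainders are unreliable. If you use 877, it needs about 12% of 875 subtracted.

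For a cleaner map, remove the acetyl groups by digesting both ages with xylanase plus acetylxylan esterase, after checking that it spares a feruloylated standard. Expect 743 to vanish, leaving a weaker 745 that should disappear when you also add feruloyl esterase on an adjacent section.

If 745 resists both esterases, consider a four-pentose fragment carrying glucuronic acid, at 745.20, or a ferulate ester that your enzyme handles poorly. Treat an extracted digest with 0.1 M NaOH for an hour, then neutralise and desalt. The acidic fragment survives, whereas both acetyl and feruloyl esters go. FT-ICR at a resolving power above 100,000 would separate all three masses.

You can go back to your original feruloyl esterase dose.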